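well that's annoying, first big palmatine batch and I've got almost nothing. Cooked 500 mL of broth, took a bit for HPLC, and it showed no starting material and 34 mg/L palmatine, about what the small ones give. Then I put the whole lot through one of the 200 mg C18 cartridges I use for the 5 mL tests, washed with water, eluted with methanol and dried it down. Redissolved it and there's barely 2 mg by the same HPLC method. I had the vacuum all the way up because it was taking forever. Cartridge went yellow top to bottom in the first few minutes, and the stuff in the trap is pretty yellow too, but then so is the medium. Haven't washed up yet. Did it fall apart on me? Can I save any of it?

Don't empty the trap, because your palmatine is very probably in it. You had about 17 mg, and that plus 500 mL of broth components would swamp a 200 mg cartridge. The rapid yellowing fits overload, and full vacuum made it worse. Decomposition is unlikely after it survived cooking.

Mix the trap contents, measure the volume and run some on the HPLC, along with any separate washes. Around 30 mg/L in 500 mL would account for the missing 15 mg. Refrigerate it meanwhile.

To recover it, filter and load onto a 10 g C18 cartridge, conditioned with about 50 mL each of methanol and water. Keep the bed wet and load at 5 to 10 mL/min, collecting the flow-through in fractions. Wash with 30 to 50 mL of water, then elute with 20 mL portions of methanol containing 0.1% formic acid. Keep everything until you've assayed it, since color won't distinguish product from medium.

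Without a big cartridge, stir in 10 to 20 g of prewashed XAD-16 or HP-20 overnight and elute with acidified methanol.

If the trap comes up short, run acidified methanol through the original cartridge and rinse the drying flask with it, since palmatine can cling to silica and glass.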